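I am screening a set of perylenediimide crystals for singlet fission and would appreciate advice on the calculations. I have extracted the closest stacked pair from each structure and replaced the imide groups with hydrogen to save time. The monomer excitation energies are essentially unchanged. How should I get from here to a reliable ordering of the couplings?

Unchanged energies arise because the frontier orbitals have nodes at nitrogen. Couplings also respond to chains lying over the neighbour's π core, which can raise or lower them up to about twofold and scramble your ordering. Inspect the intact pairs, especially those slipped about 3 Å lengthwise and 0.4 Å sideways. Keep chains through any contacting atoms, in their crystal orientation, retaining at least ethyl because methyl also misses the contact. Evidence for ethyl is limited, so check those couplings against full chains, lengthen caps that disagree, and rank only differences clearly exceeding the remaining error.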